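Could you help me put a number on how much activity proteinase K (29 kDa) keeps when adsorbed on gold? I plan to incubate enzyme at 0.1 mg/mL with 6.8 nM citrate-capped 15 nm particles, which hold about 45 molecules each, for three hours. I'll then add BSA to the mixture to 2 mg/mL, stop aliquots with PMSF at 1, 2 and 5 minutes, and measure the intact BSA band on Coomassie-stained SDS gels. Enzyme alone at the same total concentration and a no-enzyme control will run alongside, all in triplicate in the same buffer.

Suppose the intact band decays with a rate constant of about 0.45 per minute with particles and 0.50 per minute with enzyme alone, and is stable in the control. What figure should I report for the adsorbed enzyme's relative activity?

Let's start with what this kind of assay assumes. Comparing rates at equal enzyme concentration works for soluble enzymes, or for immobilised preparations such as washed beads, where essentially all the enzyme is in the form being tested. Our colloid is never washed, so we need to count how much is bound.

At 29 kDa, 0.1 mg/mL is about 3.4 µM enzyme. The particles hold 45 × 6.8 nM, or about 0.31 µM. Only 9% is adsorbed, and the remaining 91% is free to digest BSA.

If adsorption killed the enzyme completely, we would expect 0.91 × 0.50, or about 0.455 per minute. If it did no harm, we would expect 0.50. Our 0.45 matches completely inactive bound enzyme, but the whole range from dead to fully active spans only 9%, which three Coomassie time points are unlikely to resolve. Free enzyme is therefore large enough to explain the entire signal.

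We should report no figure for the adsorbed enzyme from this experiment. The tempting 90% describes the mixture, and zero is not established either. To get a number, we should pellet and wash the particles until the supernatant has negligible activity, measure the enzyme retained, and compare against that same amount of free enzyme. At about 0.3 µM, full activity would give roughly 0.045 per minute, so we should sample over an hour or more. We should also remove the particles partway through one digestion and see whether cleavage continues, since BSA could displace enzyme from the gold.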